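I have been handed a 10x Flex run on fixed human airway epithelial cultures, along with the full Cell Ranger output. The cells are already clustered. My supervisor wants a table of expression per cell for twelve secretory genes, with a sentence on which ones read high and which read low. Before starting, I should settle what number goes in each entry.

My first instinct is to copy the gene totals. But each sums about three probes, which can differ more than a hundredfold, so one may supply almost everything. A gene with one working probe could read threefold low. I will therefore open the raw probe-by-barcode matrix and average each probe over real cells, including zeros. Then I will try dropping probes below 0.2 of their gene's best, perhaps a third of them, averaging the rest per cell, and normalizing. This is not proven more accurate, so I will compare both tables.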